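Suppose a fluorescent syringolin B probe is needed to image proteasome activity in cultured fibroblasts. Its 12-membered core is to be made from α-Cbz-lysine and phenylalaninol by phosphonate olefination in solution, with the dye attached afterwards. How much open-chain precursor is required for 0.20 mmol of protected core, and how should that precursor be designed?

Only molecules that close to cyclic monomer can become probe. If their fraction is y, the precursor required is 0.20 mmol divided by y.

For this chain, y depends on how the two amides are substituted. With both left as NH, it is around one fifth, so you need about 1 mmol. With 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, it is around four fifths, so about 0.25 mmol suffices. With Dmb on the amide adjacent to the aldehyde, closure fails, and making more precursor cannot compensate.

The design must therefore alkylate the ε-nitrogen alone. In α-Cbz-lysine it is the only free amine, so selectivity is easiest at the outset. Reductively aminate it with 2,4-dimethoxybenzaldehyde and NaBH₃CN, then phosphonoacetylate, couple phenylalaninol and oxidize. Close by slow addition to Zn(OTf)₂, TMEDA and triethylamine in THF, ending near 5 mM.

Removing Dmb and Cbz takes 9:1 TFA/thioanisole at 50 °C for 4 hours, which the dye is best spared. Prepare a little over 0.25 mmol of ε-Dmb precursor, and label after deprotection.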